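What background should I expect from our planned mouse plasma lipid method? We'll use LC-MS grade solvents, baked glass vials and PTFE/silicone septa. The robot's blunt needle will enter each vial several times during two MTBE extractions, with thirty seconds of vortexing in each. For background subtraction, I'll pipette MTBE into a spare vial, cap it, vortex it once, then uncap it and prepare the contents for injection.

Notice that your samples will meet a punctured barrier, while your blank meets a whole one. When handling uncovers a buried material, solvent can extract it, and a control spared that handling gives no warning.

Expect a fairly clean blank, then, and strong polysiloxane peaks at intervals of 74.019 Da in the samples. The needle breaks up the PTFE face, and vortexing brings MTBE onto the silicone behind it. Those peaks would survive subtraction and could be mistaken for plasma constituents, while real lipids may be suppressed.

Swap the septa for PTFE discs without any rubber or silicone layer. You can expect a reduction of over a hundredfold, depending somewhat on your supplier and number of punctures. Change the needle at the same time, because your blunt one will occasionally core a disc, leaving debris or a clog. You want point style 5, conical with a side port. Although the discs don't reseal, they serve well when vials wait only briefly at about 4°C. Have the robot give your blank every puncture and vortex that the samples get.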